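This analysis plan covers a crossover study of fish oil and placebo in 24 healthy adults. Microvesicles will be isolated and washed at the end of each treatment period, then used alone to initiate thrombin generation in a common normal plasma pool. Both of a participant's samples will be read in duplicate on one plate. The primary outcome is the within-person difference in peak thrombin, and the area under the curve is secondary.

Both outcomes require completed curves. Omitting corn trypsin inhibitor and phospholipid will not ensure these, because tissue factor pathway inhibitor (TFPI) damps healthy participants' vesicles, giving truncated, imprecise traces. The pool will therefore receive inhibitory anti-human TFPI antibodies, titrated from 100 µg/mL, for 15 minutes at 37°C before use in any well. It will be collected in low-contact-activation citrate tubes (Sarstedt Monovette 0.106 M) to limit spontaneous thrombin formation. As validation is limited, measurements will begin only once treated blanks stay flat for 90 minutes and weak pilot samples finish reproducibly.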